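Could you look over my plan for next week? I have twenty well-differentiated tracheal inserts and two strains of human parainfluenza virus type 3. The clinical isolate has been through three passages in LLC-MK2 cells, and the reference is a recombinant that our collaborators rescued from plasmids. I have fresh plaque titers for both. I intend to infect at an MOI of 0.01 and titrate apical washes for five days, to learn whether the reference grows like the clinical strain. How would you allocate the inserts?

Spread eighteen inserts across MOIs of 0.001, 0.01 and 0.1, three per strain per dose, and commit now to 0.001 as your main comparison. Use the spares for cell counts.

Your isolate may carry interfering particles that plaque assays overlook, and 0.01 does not reliably dilute away their effect. Should it lag only at the heavier doses, the preparation is probably responsible, which an independent stock can confirm. Lagging at all three before the plateau points to the strain. Support for these exact doses is limited, so check where your own curves start flattening.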